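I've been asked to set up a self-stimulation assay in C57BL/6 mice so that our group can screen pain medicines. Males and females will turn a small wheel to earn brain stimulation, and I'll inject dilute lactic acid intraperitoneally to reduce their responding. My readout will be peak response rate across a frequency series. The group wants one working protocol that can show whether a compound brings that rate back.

My first impulse is to write down a single acid strength, but matching baselines wouldn't tell me that the sexes react alike. In young Fischer 344 rats, 1.8% brings down the females' peak rate and spares the males'. It's lowered in males by 5.4%, which may leave females impaired for weeks. Labs get differing results, and I have mice, so I'll borrow the pilot and find my own numbers.

I need steady performance first, say five sessions within 15% of the mean. Then a few mice of each sex will get saline, followed on separate days by gradually stronger acid, starting at the bottom of our approved mouse range. I'll stop climbing in each sex once there's a clear, partial reduction.

I must also plot raw pre-injection rates against each mouse's starting level, or daily normalization could hide a lingering deficit. No mouse gets retested until it's back.

If the sexes show similar, reversible reductions at one strength, that goes in the protocol. If not, I'll try two strengths matched for effect and specify separate analyses.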